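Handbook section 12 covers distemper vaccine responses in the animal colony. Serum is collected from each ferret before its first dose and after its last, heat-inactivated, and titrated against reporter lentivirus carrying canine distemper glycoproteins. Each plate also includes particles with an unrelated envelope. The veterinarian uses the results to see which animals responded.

These sera come from ferrets, so they may neutralize VSV-G nonspecifically, even after heat and receptor-destroying enzyme.

1. Try RdPro, derived from RD114, as the unrelated envelope, because a falling VSV-G curve could disqualify sound samples. Mouse work can use either.
2. Titrate several paired bleeds fully against it under routine conditions, because RdPro's record rests on few animals.
3. Require background-corrected readings to match serum-free wells within replicate scatter, with no dose dependence, because a control must be indifferent to serum.
4. Revalidate for each species, because suitability may not transfer.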